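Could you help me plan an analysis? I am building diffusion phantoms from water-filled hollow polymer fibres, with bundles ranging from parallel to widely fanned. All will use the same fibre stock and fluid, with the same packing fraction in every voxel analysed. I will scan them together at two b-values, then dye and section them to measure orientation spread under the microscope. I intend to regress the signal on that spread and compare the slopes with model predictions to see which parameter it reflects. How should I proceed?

Your single regression is the right analysis. It gives trouble in tissue where dispersion travels with other features. In fixed, partly lesioned macaque white matter, for instance, myelin dispersion is correlated with myelin density and Nissl dispersion. Used alone, it points to an exchange of intra-axonal for extra-axonal signal, and it takes a joint regression to recover fibre dispersion.

Your packing, fibres and fluid are the same throughout. Spread therefore varies independently, and there is no shared variance for extra predictors to remove. Here is what I would do.

1. Register the micrographs to the scans, and select voxels lying wholly inside the bundles so that the surrounding fluid does not contribute.

2. Estimate local fibre orientations from the micrographs and reduce them to one dispersion value per voxel. Cut the sections in the plane of the fan so that the spread is visible.

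3. Normalise the diffusion signal to the unweighted image. At each b-value, compute the direction-averaged signal and the anisotropy.

4. Fit each of those four quantities as intercept + slope × measured dispersion, keeping the slopes and their uncertainties.

5. Starting from model values suitable for your fibres and fluid, change each candidate parameter slightly and calculate how the same four quantities respond. Rank the candidates by how well those responses agree with your slopes.

6. Draw the best prediction alongside the measured slopes. A ranking always produces a winner, so look at the agreement yourself. For orientation dispersion, anisotropy should fall as the bundles fan out, while the direction-averaged signal stays level. Describe a clear mismatch as unexplained.

You need no second dye or additional covariates for this question. Go ahead with measured spread as your only predictor, and report the parameter whose pattern fits.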